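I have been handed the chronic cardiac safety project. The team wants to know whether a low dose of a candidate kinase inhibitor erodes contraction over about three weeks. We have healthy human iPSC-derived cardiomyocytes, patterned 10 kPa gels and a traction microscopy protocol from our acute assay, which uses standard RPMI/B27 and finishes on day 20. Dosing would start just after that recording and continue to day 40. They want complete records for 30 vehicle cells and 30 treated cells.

What I need most is a vehicle group that stays healthy to the end. Simply extending the acute protocol is unlikely to give me one. Its glucose medium is adequate for a single day 20 reading, and even makes cells bigger and stronger then. Afterwards they lose force and die earlier than cells kept in lactate, and stiffer gels would make that worse. I would be looking for drug damage against a failing control.

So the purification medium will also be my maintenance medium. I will make up glucose-free RPMI 1640 with glutamine, B27 containing insulin and 4 mM sodium DL-lactate, select in it from roughly day 12 to day 16, and carry straight on without a glucose rest. On day 17 I will seed the gels in it, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours only. Feeds follow every other day until day 40, carrying drug or vehicle once the baseline is recorded.

I will store coordinates and revisit them on days 20, 30 and 40, pacing at 1 Hz and noting any cell that escapes the pacing.

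How many should I mark? Even in lactate I should expect about two in three to drop out. Thirty divided by one third gives 90 per arm, and the treated arm may need extra.

Each cell gets a ratio of later force to its own baseline. Since forces are approximately lognormal, I will compare geometric means. Retention belongs on the same figure, because a drug that kills weak cells could otherwise appear to strengthen the population.

Support for this feeding scheme is thin, and labs disagree about it. Before committing compound, I will run untreated cells to day 40 in each medium on our gels. I will repeat that check if we move to patient lines, particularly any with mitochondrial defects, or consider fatty acid media.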